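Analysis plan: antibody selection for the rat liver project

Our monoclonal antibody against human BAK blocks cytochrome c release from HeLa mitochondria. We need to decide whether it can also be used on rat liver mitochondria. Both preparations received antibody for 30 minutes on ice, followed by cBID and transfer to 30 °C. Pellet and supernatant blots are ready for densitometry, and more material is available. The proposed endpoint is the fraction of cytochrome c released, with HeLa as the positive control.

The antibody's only time with BAK before cBID arrived was spent on ice. If rat BAK binds slowly, much of it was still free when activation began. Later binding cannot reverse release, and activation may destroy the epitope. The HeLa control validates the antibody, but not these conditions for rat. Any negative rat result in the existing blots will therefore be classed as inconclusive.

The deciding experiment will proceed as follows.

1. We will pre-incubate each species with 0.1 mg/mL antibody for 30 minutes at 30 °C, and in parallel on ice, before adding cBID. These are starting conditions, not optimized ones.
2. Equally warmed samples without cBID, with and without antibody, will reveal any release caused by heat.
3. Aliquots taken before activation will be checked by native gel shift. Binding and protection should rise together.
4. If protection is partial, we will extend pre-incubation until binding plateaus, then increase the antibody concentration.

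Reactivity will be judged from the warm arm and reported with its conditions. The precedent is a single antibody, so rescue is not assumed.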